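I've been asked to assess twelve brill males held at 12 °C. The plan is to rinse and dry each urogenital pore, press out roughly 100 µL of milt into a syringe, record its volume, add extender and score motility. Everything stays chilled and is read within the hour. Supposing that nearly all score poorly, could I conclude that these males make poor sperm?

Most people would worry about seawater starting the sperm early, but drying the pore deals with that. What bothers me is the pause between taking the sample and stabilising it. Things left together go on reacting, so a measurement partly describes the wait. The metabolite NAD+ can rise even in frozen water extracts of dried blood, probably because enzymes survive.

My milt would wait with any urine expressed alongside it. In Senegalese sole, urine is almost unavoidable and a few undiluted minutes cost motility, probably through premature activation. If brill are similar, I could condemn good males for my own handling.

That's only a suspicion, so I'll collect from each male both ways, alternating the order. One syringe will be dry. The other will already hold 400 µL of extender, right at the tip, and I'll draw each drop into it, urine included, measuring afterwards. I'll bring both to four parts extender per part of milt and compare motility at once and after refrigeration. If preloading wins, I'll judge the males on those samples.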